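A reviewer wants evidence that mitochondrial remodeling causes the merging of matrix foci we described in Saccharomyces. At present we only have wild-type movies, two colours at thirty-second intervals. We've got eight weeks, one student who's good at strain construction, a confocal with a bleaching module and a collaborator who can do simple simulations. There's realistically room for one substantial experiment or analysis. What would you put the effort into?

I'd block remodeling genetically and compare merging in wild type and dnm1Δ fzo1Δ. The double lacks fission and fusion but keeps tubules and usually mtDNA, avoiding the fragmentation and genome loss of fzo1Δ alone. Keep dnm1Δ only as a morphology control, because its nets can concentrate aggregates and mask a defect. If time allows, add dnm1Δ mgm1Δ, whose matrix is thought to be discontinuous, to probe residual merging, though Mgm1 also shapes cristae.

1. In weeks 1 to 3, build two isolates of each, deleting DNM1 first, and check tubular shape in the doubles and growth on glycerol. Meanwhile, score your existing movies for whether mergers follow fission or fusion more often than chance.
2. In weeks 4 to 6, film about 50 cells per strain across three days, for at least 90 minutes, starting with several foci each. Keep the thirty-second interval, adding short runs at five seconds to catch brief events. Bleach the matrix marker in a few cells to check connectivity.
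3. In weeks 7 and 8, score blind, requiring merged foci to stay together for several frames with roughly summed intensity. Compare rates among cells with similar starting focus numbers, noting whether foci occupy nets or tubules.

Slower merging in dnm1Δ fzo1Δ supports a role for remodeling even if dnm1Δ looks normal, but cannot separate fission from fusion. An unchanged rate in the double would argue that neither is required. Deletions can have indirect effects, so claim that remodeling promotes merging rather than directly drives it.

If construction stalls or the reviewer wants acute inhibition, request fzo1-1 and shift it alongside wild type to 37°C, bearing in mind that its mitochondria fragment and heat itself causes aggregation. I'd choose simulation only as a last resort, since it shows plausibility rather than cause.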